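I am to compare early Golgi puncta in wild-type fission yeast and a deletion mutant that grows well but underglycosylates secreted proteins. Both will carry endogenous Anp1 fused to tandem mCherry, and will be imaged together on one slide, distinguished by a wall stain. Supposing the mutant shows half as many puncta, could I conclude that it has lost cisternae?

Unequal illumination is no worry, since the strains share a slide. What bothers me is trusting one modified protein to behave natively. Appendages can obstruct their carriers. Some bacterial proteins, though well expressed, are efficiently delivered into host cells only with a reporter on one particular end, possibly because the other placement masks a signal.

My carrier is a glycosylation enzyme in a cell already glycosylating poorly, so the tag might aggravate the defect. Separately, such enzymes need recycling to stay in the Golgi. I could mistake faint cisternae for absent ones.

So no, not yet. In normally growing budding yeast lacking Ecm9, Anp1 and Mnn9 both tolerate tags badly and are depleted from the Golgi. Here that is only a suspicion. I'll choose a marker outside the affected pathway, preferably one already tagged in this mutant, as Yol107w has been in ecm9Δ. After confirming its compartment in wild type, I'll measure total and punctate fluorescence and recount. Real loss should appear with that marker too.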